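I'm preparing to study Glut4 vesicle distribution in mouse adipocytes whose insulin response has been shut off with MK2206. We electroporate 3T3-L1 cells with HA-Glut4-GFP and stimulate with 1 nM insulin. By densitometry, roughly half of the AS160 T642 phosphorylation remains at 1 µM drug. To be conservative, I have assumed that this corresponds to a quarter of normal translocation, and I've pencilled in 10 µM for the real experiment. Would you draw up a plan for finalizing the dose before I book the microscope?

AS160 T642 phosphorylation can remain substantial in cells where MK2206 has abolished insulin-stimulated Glut4 translocation. Even your discounted estimate may therefore predict a response that is not there, and moving to 10 µM could add only off-target risk. Let surface Glut4 decide the dose.

1. Electroporate the reporter alone or together with Akt2-W80A, an MK2206-resistant mutant. Aim for near-endogenous expression of both.

2. Remove serum for two hours. Give vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM drug for 60 minutes, then incubate paired dishes with or without 1 nM insulin for 30 minutes.

3. Label HA without permeabilizing. Subtract background and obtain HA/GFP for about 50 cells per condition, in three or more independent experiments.

4. For each dose, compute (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). This replaces your estimate of one quarter.

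5. Take the lowest dose that meets a tolerance chosen beforehand to suit your noise, such as 0.05 to 0.10. Your present 1 µM will probably be sufficient. Keep the blots as evidence that the drug reached Akt, without requiring any particular band intensity.

6. Test rescue at that dose. Drug-treated W80A cells should follow the insulin dose-response of uninhibited controls, and the mutant should change nothing when drug is absent. This ties the block to Akt, which a viability assay cannot do. Resistance is established only up to 1 µM, so failure above that could reflect either inhibition of the mutant or another target.

Proceed where control cells are fully blocked and mutant cells are fully rescued. Findings from other labs are mixed, so compare your imaging curve with your densitometry to see whether they separate in your hands. Repeat the titration if you change cells, shorten the pretreatment or use saturating insulin, and do not assume that other Akt outputs are also off.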